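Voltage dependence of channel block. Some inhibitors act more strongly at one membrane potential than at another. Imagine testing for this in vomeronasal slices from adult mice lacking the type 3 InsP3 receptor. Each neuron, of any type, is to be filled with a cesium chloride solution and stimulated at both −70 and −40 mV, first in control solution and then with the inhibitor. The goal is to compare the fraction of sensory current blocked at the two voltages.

The customary first choice is 1:100 urine, but its current, about 3 pA at −70 mV, is too small to divide into fractions. Use 10 nM estradiol disulfate (E1050), which draws several hundred picoamperes from responsive apical neurons. First apply vehicle and five 5 s pulses, 4 min apart. Rare responders or steadily shrinking peaks would be grounds to reconsider the choice, as would an inadequate current at −40 mV. Otherwise, proceed with E1050, calculating 1 − I(drug)/I(control) at each voltage within the same cell.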